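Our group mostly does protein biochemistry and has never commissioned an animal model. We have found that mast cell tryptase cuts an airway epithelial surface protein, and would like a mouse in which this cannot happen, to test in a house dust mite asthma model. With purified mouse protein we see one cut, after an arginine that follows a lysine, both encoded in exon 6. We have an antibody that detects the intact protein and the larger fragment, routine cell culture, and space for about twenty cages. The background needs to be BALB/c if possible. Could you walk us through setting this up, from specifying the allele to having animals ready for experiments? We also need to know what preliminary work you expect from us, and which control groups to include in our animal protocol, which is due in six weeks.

I would ask a transgenic core to change only the arginine to glutamine, by CRISPR directly in BALB/c zygotes. Tryptase can also cut after lysine, but replacing both risks disabling the protein. Allow 9 to 12 months.

1. Before ordering, compare single and double glutamine mutants with wild type in transfected epithelial cells. Check surface expression, normal function, antibody recognition and resistance to heparin-stabilized mouse tryptase. Choose the double only if the single is still substantially cut. Also look for the fragment in challenged lungs, perhaps from a collaborator.
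2. Send the core your chosen mutant, transcript identifier and substrain. Request an exon 6 splicing check and a silent restriction site for genotyping. If they cannot edit BALB/c, try another provider, as even accelerated backcrossing adds over a year.
3. Breed two independent founders to BALB/c and sequence the offspring well beyond the donor ends.
4. Intercross heterozygotes, using about eight cages for breeding and twelve for staggered cohorts. Confirm normal lung protein levels and loss of cleavage after challenge. Even a normally expressed single mutant may be defective, so check survival, histology and lung function in untreated homozygotes.

Your protocol needs four main groups: homozygotes and wild-type littermates, each given saline or mite extract. Budget 8 to 12 per group, balanced by sex, pending a power calculation. Include a pilot, a repeat and breeding surplus, since 40 study mice take about 80 pups. If available, list a few substrate and tryptase (Mcpt6) knockouts, to help tell whether any baseline defect reflects a disabled protein or a need for cleavage.

A common regimen is 25 micrograms of mite protein intranasally, five days weekly for three to five weeks. Reserve one extract lot, because potency varies.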